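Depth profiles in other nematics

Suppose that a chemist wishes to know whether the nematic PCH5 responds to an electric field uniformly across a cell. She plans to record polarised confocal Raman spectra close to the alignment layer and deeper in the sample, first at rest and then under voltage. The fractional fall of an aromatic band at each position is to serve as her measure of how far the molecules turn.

That fall can include a change in collection efficiency. In 5CB cells with rubbed PMMA, raw off/on ratios differ with depth mostly for optical reasons, and dividing by the 625 cm⁻¹ band largely removes the difference. Whether PCH5 behaves likewise is unsettled, but the same approach is the place to start. Validate a polarisation-insensitive band of PCH5 itself, N, and measure N_off/N_on at each resolved depth. For the aromatic intensity S, compute R = (S_off/N_off)/(S_on/N_on). Infer unequal reorientation only from differences in R that exceed the noise.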